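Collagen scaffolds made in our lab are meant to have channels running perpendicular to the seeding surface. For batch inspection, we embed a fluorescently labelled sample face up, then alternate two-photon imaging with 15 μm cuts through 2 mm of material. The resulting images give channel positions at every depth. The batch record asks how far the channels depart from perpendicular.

1. Add 90 μm fluorescent spheres when embedding, a few hundred per plane. Smooth stacks can hide a few hundred microns of mostly one-way drift, which aligning on channels cannot distinguish from slant.
2. Locate and match bead centres across sections, because a sphere's slices should be concentric.
3. Find all plane offsets d together by minimising Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²), for bead b in planes i and j. Including centre uncertainty σ discounts imprecise beads. Hold one offset at zero, and repeat for y.
4. Subtract the offsets before measuring, or good batches could fail.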